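A virologist would naturally assume that cells which stay dark after exposure to a fluorescent reporter virus never took it up. But a cancer-treating adenovirus can enter mouse tumour cells, express an early gene, and stall before any fluorescence appears.

Likewise, enzymes that attach biotin to their neighbours are often checked by whether they tag themselves. Unfused AirID fails that check while fully active, possibly because it lacks accessible attachment sites. Each test asks for something extra.

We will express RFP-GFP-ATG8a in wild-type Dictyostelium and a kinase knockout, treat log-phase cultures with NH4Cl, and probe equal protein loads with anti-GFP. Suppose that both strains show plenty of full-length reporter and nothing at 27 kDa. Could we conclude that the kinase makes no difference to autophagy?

The inference relies on one downstream product, and activity that stops short of that product goes uncounted.

| Case | Activity | Extra requirement |
|---|---|---|
| Adenovirus | Entry | Reporter expression |
| AirID | Catalysis | Sites on itself |
| This blot | Autophagy | GFP cut from RFP |

If that cut is missing, healthy and defective strains look alike, so the kinase cannot be dismissed.

Under this treatment, the autophagy-dependent product can be intact RFP-GFP, about 54 kDa, without detectable free GFP. Confirm that band with anti-RFP. On the anti-GFP blot, subtract background and divide its signal by the sum of the 54 and 70 kDa bands. Compare the knockout with wild type and a known autophagy mutant, where a defect should lower the fraction.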